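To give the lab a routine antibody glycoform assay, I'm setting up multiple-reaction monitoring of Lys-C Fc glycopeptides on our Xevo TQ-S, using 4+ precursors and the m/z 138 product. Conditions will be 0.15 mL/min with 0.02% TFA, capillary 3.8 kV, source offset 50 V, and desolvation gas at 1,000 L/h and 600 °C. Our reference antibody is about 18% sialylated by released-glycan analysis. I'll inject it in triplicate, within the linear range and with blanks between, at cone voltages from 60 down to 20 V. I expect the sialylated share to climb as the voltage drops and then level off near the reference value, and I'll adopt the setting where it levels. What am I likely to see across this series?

The expected climb assumes that cone voltage is causing sialic acid loss, and that removing this loss will leave an unbiased measurement. Blanks and linear-range injections cover carryover and saturation, but test neither assumption.

A Lys-C Fc glycopeptide is typically around 5 kDa, putting the 4+ ions near m/z 1,200 to 1,450. Sialic acid is labile, but ions this large spread collision energy over roughly two thousand vibrational modes, and 20 to 60 V is modest at that m/z. Some loss at the top is possible, though a strong dependence is doubtful. Meanwhile, the 50 V source offset and 600 °C desolvation gas act on every injection. That is substantial heating for only 0.15 mL/min, and any loss it causes will persist at the lowest cone setting.

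Even intact ions need not give 18%. The m/z 138 fragment comes from N-acetylhexosamine, and its yield depends on glycan structure and collision energy, with sialylated forms having competing fragmentation routes. The fraction carrying four charges can also differ among glycoforms. General suppression by TFA cancels in a ratio, but these differences do not.

The series could therefore level off while remaining biased, and triplicates would only make that value precise. Lower cone voltages may also reduce transmission, so the share could even dip if the heavier ions suffer most.

I expect changes in absolute signal but a nearly flat sialylated share, probably below 18%, although the size of the gap cannot be predicted. Choose the cone voltage for signal, without treating the plateau as evidence of accuracy. Before adopting the assay, lower the desolvation temperature and then the source offset to see whether sialylated signal recovers, and calibrate any remaining bias against the released-glycan values.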